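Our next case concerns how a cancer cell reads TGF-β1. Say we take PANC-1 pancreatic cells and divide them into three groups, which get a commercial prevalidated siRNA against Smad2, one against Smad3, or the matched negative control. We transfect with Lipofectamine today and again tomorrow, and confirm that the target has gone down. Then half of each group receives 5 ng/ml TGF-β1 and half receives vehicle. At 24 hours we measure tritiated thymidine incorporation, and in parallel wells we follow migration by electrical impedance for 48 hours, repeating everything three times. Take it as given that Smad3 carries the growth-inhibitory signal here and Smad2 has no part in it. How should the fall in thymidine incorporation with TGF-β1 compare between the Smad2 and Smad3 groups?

My first question is whether each siRNA hits only its own Smad, since the two are close relatives. To erase the contrast, the Smad2 reagent would have to remove much of Smad3 too. Their nucleotide sequences differ enough for selective targeting, so that is unlikely with prevalidated reagents, and probing both proteins on the knockdown blot would show it.

Next I consider the two rounds of Lipofectamine, which can stress cells and lower DNA synthesis. It would have to nearly arrest them to hide the response, which is unlikely at ordinary doses in PANC-1, and the negative control gets the same handling. The vehicle is matched, and the impedance electrodes are in separate wells.

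I also wonder whether tritiated thymidine itself slows cycling. Prolonged labelling can, but a routine pulse should do little and is shared across groups.

I therefore expect a clearly larger fall in the Smad2 group than in the Smad3 group, each measured against its own vehicle. Smad2-depleted cells should respond about like the negative control, perhaps somewhat more strongly if Smad3 faces less competition for receptors and Smad4. Smad3-depleted cells should show a blunted or absent fall, depending on how much Smad3 remains.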